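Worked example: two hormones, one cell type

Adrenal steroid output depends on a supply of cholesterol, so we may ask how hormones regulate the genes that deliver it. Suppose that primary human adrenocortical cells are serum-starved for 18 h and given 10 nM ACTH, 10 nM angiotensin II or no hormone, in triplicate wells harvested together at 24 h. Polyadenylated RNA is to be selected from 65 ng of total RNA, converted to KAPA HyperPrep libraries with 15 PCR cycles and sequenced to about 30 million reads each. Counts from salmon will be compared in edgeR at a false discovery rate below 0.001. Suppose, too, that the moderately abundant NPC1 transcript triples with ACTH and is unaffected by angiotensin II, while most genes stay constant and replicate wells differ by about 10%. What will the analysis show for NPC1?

Let's start by asking whether sequencing itself could create or hide a hormone-specific difference. We have only 65 ng of RNA and 15 PCR cycles, so we might worry about uneven amplification and duplicate reads. That input is within the kit's working range, though, and a moderately abundant transcript will be represented by many independent molecules. Length and GC biases affect the same NPC1 sequence in every library, so they largely cancel. To mislead us, a bias would have to approach threefold and track ACTH treatment, which is implausible with wells harvested together and scatter of about 10%. Since most genes stay constant, edgeR's normalization also has a sound baseline.

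Could the strict threshold hide the change? At 30 million reads we expect roughly hundreds to thousands of NPC1 counts, so counting noise is small. With triplicates, our standard error is roughly 0.12 to 0.15 log2 units against an effect of 1.58. That is ten or more standard errors, and edgeR steadies its variance estimates by sharing information across genes.

We should therefore see NPC1 significantly upregulated by ACTH, with a log2 fold change near 1.6 and a false discovery rate well below 0.001. Angiotensin II will give a value near zero and no significant call, and the direct comparison between hormones will show a real, roughly threefold difference.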